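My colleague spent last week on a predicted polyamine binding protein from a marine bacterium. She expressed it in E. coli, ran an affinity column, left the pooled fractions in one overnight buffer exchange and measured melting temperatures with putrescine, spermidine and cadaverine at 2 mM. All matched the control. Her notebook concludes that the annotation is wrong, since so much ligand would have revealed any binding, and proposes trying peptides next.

Her conclusion is premature. E. coli makes polyamines, and her protein may have arrived with its site filled. Equilibrium theory does predict that excess ligand should stabilise even occupied protein, but that argument is an unsafe reason to skip stripping. In practice, a protein that is flat with millimolar ligand can gain roughly 10 °C with the same compound after exhaustive dialysis.

One overnight exchange may achieve little, because emptied protein recaptures ligand before it escapes. She should dialyse against about four changes of vigorously stirred buffer, then repeat the same three polyamines at 2 mM with 20–40 µM protein. If those and the remaining polyamines fail, she should unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, confirm a cooperative melt and retest. Peptides come after that.

This behaviour is documented for only a few proteins, and retained ligand is the inferred cause. A lower control melting temperature after dialysis would support it here, and mass spectrometry could test occupancy directly.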